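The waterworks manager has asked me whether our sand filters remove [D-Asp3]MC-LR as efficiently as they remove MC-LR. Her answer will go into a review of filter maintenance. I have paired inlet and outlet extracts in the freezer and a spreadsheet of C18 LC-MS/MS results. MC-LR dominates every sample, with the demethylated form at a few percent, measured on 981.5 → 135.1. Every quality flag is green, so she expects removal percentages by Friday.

Removal is 1 − outlet/inlet, and both numbers must describe the same single compound. Mine may not. Isomers missing a methyl from the Adda backbone can accompany MC-LR, elute with [D-Asp3]MC-LR and produce 135.1 and 213.1 without tripping a flag. The error would cancel only if their share stayed constant across the filter, which I can't assume.

So reinjection comes before arithmetic. From precursor 981.5, I'll take concentrations from 539.3 and require 375.2 as the qualifier. Coincident signals at 553.3, 361.2 and 585.3 will expose these dmAdda forms. I'll make sure my peak is resolved from [Dha7]MC-LR, which runs near MC-LR and shares 539.3.

The outlet samples worry me most, because these ions are faint. I'll establish new quantitation limits, concentrate extracts where necessary, and give a minimum removal wherever the outlet remains below the limit.

The interference could prove small, as its prevalence is poorly known. Comparing separately calibrated 539.3, 375.2 and 135.1 results will tell me. Until then, the spreadsheet supports only a removal figure for summed isomers.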